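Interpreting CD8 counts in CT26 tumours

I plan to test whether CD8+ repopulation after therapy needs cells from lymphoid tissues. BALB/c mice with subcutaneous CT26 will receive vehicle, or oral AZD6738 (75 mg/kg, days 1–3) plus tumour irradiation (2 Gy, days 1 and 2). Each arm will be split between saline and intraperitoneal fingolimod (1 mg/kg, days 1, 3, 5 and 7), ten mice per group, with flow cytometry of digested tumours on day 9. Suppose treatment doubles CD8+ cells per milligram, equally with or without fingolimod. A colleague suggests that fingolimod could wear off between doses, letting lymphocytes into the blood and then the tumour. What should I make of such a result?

Let's put the 48-hour gap beside the drug's staying power. Fingolimod accumulates in tissues and has a half-life of very roughly a day in rodents, so we might keep a quarter of each dose at trough. Substantial lymphopenia needs only around 0.1 mg/kg, a tenth of our dose. The phosphorylated drug also causes S1P1 internalisation and degradation, so egress takes further time to recover. We should therefore stay blocked between doses and through day 9.

How big would a leak need to be? If recruitment drove the doubling, cutting blood T cells by roughly 90% should visibly blunt it. An equal doubling would need nearly normal delivery, which a small trough leak cannot plausibly supply. A blood count just before a dose would document this.

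We should also check the denominator, since the same number of cells in half the tumour mass doubles the density. Our tumour weights will show whether total numbers rose too.

So wearing off is an unlikely explanation. If counts are comparable with and without fingolimod, we can conclude that the increase by day 9 needs little or no continued lymphoid egress. It most likely comes from cells already in the tumour, with Ki-67 or EdU helping to distinguish proliferation from better survival.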